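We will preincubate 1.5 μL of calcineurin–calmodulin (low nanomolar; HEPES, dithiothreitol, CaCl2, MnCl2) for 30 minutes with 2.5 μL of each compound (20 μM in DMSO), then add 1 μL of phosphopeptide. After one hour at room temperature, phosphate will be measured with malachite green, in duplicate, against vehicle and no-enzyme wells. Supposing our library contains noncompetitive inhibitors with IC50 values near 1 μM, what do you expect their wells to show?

Their wells will probably look like all the others, with phosphate near the no-enzyme background, because the solvent will have largely inactivated the enzyme.

The compounds arrive in neat DMSO, so the preincubation contains 2.5 μL in 4 μL, or about 63% DMSO, and the reaction still contains 50%. Enzyme assays usually tolerate a few percent. Half an hour at this level is very likely to unfold calcineurin or disrupt its activation by calmodulin. Vehicle wells would suffer equally, so they would expose the failure, but normalizing to them could not restore a usable signal.

The compound dose itself is sensible. At a final 10 μM, a noncompetitive inhibitor with an IC50 of 1 μM should remove roughly 90% of the activity of a healthy enzyme.

Deliver that dose with about 1% DMSO, for example by diluting 1 mM stocks fiftyfold in assay buffer and adding 2.5 μL. Before screening, confirm that matched vehicle wells retain nearly the activity of DMSO-free wells and read well above background.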